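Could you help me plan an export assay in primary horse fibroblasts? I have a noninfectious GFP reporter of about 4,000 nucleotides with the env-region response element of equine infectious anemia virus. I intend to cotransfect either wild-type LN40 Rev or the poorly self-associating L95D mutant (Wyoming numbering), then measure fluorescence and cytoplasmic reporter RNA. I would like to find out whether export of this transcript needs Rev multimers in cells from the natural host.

First, immunostain L95D and wild-type Rev side by side in your fibroblasts. In human lines, L95D loses nuclear localization along with self-association, and fails even on the short mat transcript, which tolerates poor multimerization. Mislocalization is not established in horse cells, but there too it would make a reporter look dependent when it might not be.

1. Stain with a nuclear counterstain, image at identical settings, and compare the nuclear share of Rev in cells with similar expression.

2. If L95D is as nuclear as wild type, keep it and confirm that it supports a short Rev-dependent transcript such as mat.

3. If it is less nuclear, fuse an SV40 nuclear localization signal (NLS) to its C-terminus or switch to E109K (LN40 numbering), then stain again. In human cells, the NLS partly restores localization and recovers Mat expression without repairing self-association. E109K localizes normally there, and its pattern of supporting Mat while sharply reducing Gag-Pol also holds in donkey dermal cells.

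4. Transfect your reporter with the chosen mutant, with wild type and with no Rev. If you use L95D-NLS, put the same NLS on the wild type. Repeat these conditions with mat. Use your complete reporter, because E109K and L95D-NLS do worse on longer transcripts, and even equally long ones can differ.

5. Measure nuclear and total RNA as well as cytoplasmic RNA. GFP can look normal while export is reduced.

6. For each transcript, compare the mutant's export with that of its wild-type partner, taking the no-Rev sample as baseline. Expect L95D-NLS to fall somewhat short even on mat. E109K retains more self-association than L95D, so normal export with it would not show that multimers are dispensable.

Conclude that your reporter needs multimerization if the mutant exports it less well than wild type does, with a deficit clearly larger than any on mat.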